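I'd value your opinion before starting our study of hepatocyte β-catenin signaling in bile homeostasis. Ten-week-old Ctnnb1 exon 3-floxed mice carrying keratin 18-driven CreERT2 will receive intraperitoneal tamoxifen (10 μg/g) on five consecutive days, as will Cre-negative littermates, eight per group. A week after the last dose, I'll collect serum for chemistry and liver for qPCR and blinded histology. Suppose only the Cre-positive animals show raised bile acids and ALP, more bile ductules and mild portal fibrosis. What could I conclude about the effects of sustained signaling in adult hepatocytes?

Let's draw the two groups and mark what differs between them. Both receive tamoxifen, so its direct cholestatic effect should largely cancel, and it should be small a week after this low dose. Only one group has active CreERT2, so Cre toxicity doesn't cancel, but a brief, mild induction is unlikely to produce ductular expansion and fibrosis on its own.

Now we shade in every cell that could lose exon 3. Keratin 18 is expressed in hepatocytes, but also in cholangiocytes and other simple epithelia, including the gallbladder and intestine. Our comparison is therefore between β-catenin stabilization in several epithelia and stabilization in none.

Could that explain the result? Extra ductules, portal fibrosis and raised ALP all point toward the biliary compartment. Stabilized β-catenin in cholangiocytes could alter their growth and function, activate portal fibroblasts and impair drainage. In the gut, it could expand crypts at the expense of mature enterocytes, disturbing bile acid uptake and FGF15 feedback on hepatic synthesis. Low-dose tamoxifen probably makes recombination mosaic, but we can't assume it spares these cells. Whole-liver qPCR won't settle the matter, since raised Glul would show that hepatocytes responded without showing that they caused the disease.

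We could conclude that stabilizing β-catenin in adult keratin 18-expressing cells produces a cholestatic picture with early fibrosis, but we couldn't assign it to hepatocytes. For that question, we should give exon 3-floxed adults AAV8-TBG-Cre, with a matched control vector in littermates, and confirm by reporter or β-catenin staining that ducts and ileum are spared. If the phenotype recurs, hepatocyte activation is sufficient. If it disappears despite comparable hepatocyte recombination, the other epithelia become the leading suspects.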